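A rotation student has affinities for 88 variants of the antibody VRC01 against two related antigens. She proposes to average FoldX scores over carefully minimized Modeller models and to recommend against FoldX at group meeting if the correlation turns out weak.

**1. What would her recommendation overlook?**

It would overlook the builder. For these complexes, Rosetta models roughly double FoldX's correlation, despite equal minimization and averaging.

**2. What should she run?**

She should reserve some variants, then average 10 to 20 identically prepared models per remaining variant from each builder. She should correlate scores with ΔG = RT ln Kd, where Kd is the dissociation constant, separately for each antigen.

**3. How does she decide?**

She bootstraps over variants. If the builders clearly differ, she takes the better builder and score pair and confirms it on the reserved variants.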